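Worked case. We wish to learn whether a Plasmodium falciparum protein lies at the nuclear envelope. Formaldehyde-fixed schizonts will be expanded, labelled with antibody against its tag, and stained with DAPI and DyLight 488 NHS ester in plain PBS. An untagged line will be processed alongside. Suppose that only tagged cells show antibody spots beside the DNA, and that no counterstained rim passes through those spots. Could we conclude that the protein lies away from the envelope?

Nonspecific antibody binding would be an unlikely explanation, given the blank untagged control.

The weak point is that the argument rests on something missing from a general stain. Such a stain can display different structures according to the solution it is applied in, and absence is informative only under conditions that reveal the structure sought.

Plain PBS makes this dye emphasise dense protein, including rhoptries and centriolar plaques. A poorly visible envelope is therefore expected wherever our protein lies, and we might wrongly reject a true association.

To test the location, stain another gel piece with 10 µg/mL dye in 3% BSA/PBS, together with the secondary antibodies and DAPI, for 2.5 hours. Blocking with BSA beforehand is not enough. With BSA in the dye solution, the red cell membrane, parasite plasma membrane and nuclear envelope are outlined, although the reason is unknown and the signal cannot be called lipid-specific. In crowded, segmented schizonts, subtracting this signal from DAPI helps to distinguish individual nuclei. Then return to the unsubtracted slices and judge each spot against a visible nuclear rim.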